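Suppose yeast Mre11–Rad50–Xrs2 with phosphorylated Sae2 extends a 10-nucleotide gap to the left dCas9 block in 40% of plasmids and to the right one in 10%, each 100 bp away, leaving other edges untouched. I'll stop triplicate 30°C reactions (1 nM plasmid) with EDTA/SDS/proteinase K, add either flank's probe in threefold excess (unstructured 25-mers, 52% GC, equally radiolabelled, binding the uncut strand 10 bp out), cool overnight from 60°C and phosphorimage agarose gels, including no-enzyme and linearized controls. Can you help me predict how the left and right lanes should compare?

Let's start with how much target we make. Each probe binds roughly 10 to 35 nucleotides beyond the original gap, so a 100-nucleotide extension exposes its whole site, while an untouched edge keeps it in duplex. From 1 nM plasmid we get 0.4 nM left target and 0.1 nM right target. Against 3 nM probe, we consume at most about 13%, so neither probe runs out.

Could one probe anneal better and distort the direction? To erase the difference, the left probe would have to fill its sites only a quarter as completely as the right. At a rough association rate of 10⁵ to 10⁶ per molar per second, 3 nM probe gives half-times of about 4 to 40 minutes, compared with many hours of cooling. Even a severalfold rate difference therefore disappears as both approach completion. These matched, unstructured 25-mers should stay bound once cool, while 60°C should leave the long plasmid duplex paired.

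We should see the left lane about four times brighter than the right at the gapped-plasmid position, near open circles, with about 80% and 20% of their summed background-subtracted signal. No-enzyme and unresected linearized controls should be near background because their probe sites remain double-stranded.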